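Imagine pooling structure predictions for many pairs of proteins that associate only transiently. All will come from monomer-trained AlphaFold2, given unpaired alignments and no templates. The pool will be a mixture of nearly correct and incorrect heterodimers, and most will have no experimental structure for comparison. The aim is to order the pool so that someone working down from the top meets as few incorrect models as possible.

A quick sort by confidence would leave avoidable wrong poses near the top. To see how to count them, draw one near-native and one incorrect model at random. The probability that a score orders them backwards, counting ties as half, is q = 1 − AUC, where AUC is the area under its ROC curve. The best score minimises q.

For such pools, pTM and interface pLDDT have similar q, while relaxed interface energy has roughly a third of that value. Why it does better remains open.

It follows that you should rank by energy. Use Rosetta FastRelax with unramped constraints holding backbone and side chains near their original coordinates, allowing input side chains, extra rotamers, hydrogen optimisation and His/Asn/Gln flips. Calculate REF15 cross-interface binding energy in InterfaceAnalyzer, and put the lowest values first.

The ratio isn't the same in every lab, so estimate q yourself for energy, both confidence scores and interface area, using 20–30 similar solved complexes graded by CAPRI criteria. Models of one complex are related, so bootstrap whole complexes. Keep the energy ordering unless a simpler score's q is clearly as low.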